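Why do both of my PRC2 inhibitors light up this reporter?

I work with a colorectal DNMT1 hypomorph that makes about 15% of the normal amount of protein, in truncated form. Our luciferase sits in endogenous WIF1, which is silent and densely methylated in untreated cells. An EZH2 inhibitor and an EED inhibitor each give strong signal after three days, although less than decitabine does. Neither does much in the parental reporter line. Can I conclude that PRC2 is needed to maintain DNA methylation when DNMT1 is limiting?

Best answer: Luminescence cannot establish that, and your promoter is probably just as methylated after treatment as before.

With scarce, truncated DNMT1, a gene can retain methylation while its silencing becomes fragile. Blocking EZH2, EED or class I HDACs can then raise expression by an order of magnitude or more without demethylation. The likely reason is that DNMT1 also helps recruit histone-modifying repressors, and your version does this badly. Your quiet parental line fits that picture.

Measure methylation directly by bisulfite sequencing after vehicle, each inhibitor and decitabine. If only decitabine lowers it, interpret the PRC2 hits as chromatin-mediated derepression. Support that with qPCR of several other methylated genes and promoter ChIP, where H3K27me3 loss should be greater in the hypomorph than in the parent.

If you are really hunting demethylating compounds, consider counterscreening in a UHRF1 hypomorph, which tends to respond much less to histone-directed drugs.

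The recruitment explanation is still a hypothesis, based on a single allele and cell background. You could probe it by restoring full-length DNMT1 and seeing whether the sensitivity recedes.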